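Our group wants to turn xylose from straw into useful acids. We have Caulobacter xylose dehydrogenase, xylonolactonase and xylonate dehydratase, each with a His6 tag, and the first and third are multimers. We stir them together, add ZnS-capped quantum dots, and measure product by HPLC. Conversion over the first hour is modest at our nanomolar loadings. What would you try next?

Change the assembly first. Add the dehydrogenase to buffered dots, follow with the lactonase, and finish with the dehydratase, giving each 10 minutes to bind. Tagged multimers lock dots together quickly, probably making successive arrivals neighbors. Following the pathway therefore tends to outperform premixing, while reversing it does worse. Also try alternating thirds of the dots with the enzymes, 10 minutes apart, since fresh surface can add more flux. The evidence is inconsistent, so verify both against premixed and free enzymes in triplicate, at matched concentrations and after equal final incubations.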